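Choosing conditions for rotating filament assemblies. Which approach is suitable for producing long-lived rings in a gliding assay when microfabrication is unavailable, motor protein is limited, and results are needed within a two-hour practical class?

Use kinesin-1 with biotinylated microtubules crosslinked by streptavidin. The gliding filaments stick together and wind into rotating spools, usually a few micrometres across, within tens of minutes. This works on plain glass, needs roughly a microgram of motor or less per chamber, and gives rings that last because they are physically crosslinked.

Before the class, prepare fluorescent, taxol-stabilised microtubules with about 10 to 30% biotinylated tubulin, and build tape chambers of 5 to 10 µL. Use BRB80 buffer, with 10 µM taxol in every solution from the microtubule step onwards. Students then do the following:

1. Block the chamber with 0.5 mg/mL casein for five minutes.
2. Add kinesin at about 50 to 100 nM, with casein, for five minutes.
3. Add microtubules at about 0.5 µM tubulin without ATP, wait five minutes, and wash.
4. Add 10 to 50 nM streptavidin for five minutes, and wash again.
5. Add 2 to 5 mM Mg-ATP with fresh oxygen scavenger, and seal the ends.
6. Inspect briefly every ten minutes, then record rings at one frame every five seconds.

Allow 35 minutes for loading, 30 for assembly and the remainder for measuring diameters and rotation. Titrate the streptavidin in a rehearsal with the same reagents, since too little gives no bundles and too much saturates the biotin and prevents bridging. A chamber without streptavidin makes a good control. Start a spare shortly before the class for any group whose sample fails, and keep shutters closed between observations because light damages the filaments.

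If you only have actin and myosin, heavy meromyosin with phalloidin-stabilised actin and a crosslinker such as fascin can also form rings, although it takes more tuning. Dense, uncrosslinked assays are better for teaching collective motion, but they use more protein and give rings less predictably within two hours.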